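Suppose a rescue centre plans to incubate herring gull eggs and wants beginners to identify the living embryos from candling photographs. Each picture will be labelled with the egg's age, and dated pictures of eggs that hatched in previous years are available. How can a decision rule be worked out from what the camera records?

A photograph records only structures that have developed and show through the shell. Invisible vessels therefore need not mean death, and additional cues are needed.

In crested ibis photographs, a sharp air-cell edge, developing over Days 7–12, strongly favors life, while later blurring favors death or infertility. For gulls, it is a candidate of unknown accuracy.

Eggs that hatched were alive throughout, so their pictures reveal when sharp edges or vessels are normally missing. Expect such gaps early, and disregard absences at those ages. Score edge, shadow and vessels together, and recandle suspect gull eggs before discarding any.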